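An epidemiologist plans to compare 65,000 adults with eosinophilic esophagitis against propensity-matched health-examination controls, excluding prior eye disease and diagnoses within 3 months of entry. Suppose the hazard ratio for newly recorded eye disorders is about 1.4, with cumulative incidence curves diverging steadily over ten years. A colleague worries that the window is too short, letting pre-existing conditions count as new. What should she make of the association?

I'll start with what a short window would do to the curves. If people arrived with unrecorded eye conditions that were picked up after their esophagitis diagnosis, I would expect a burst of extra diagnoses in the first year or two, followed by roughly parallel curves as the backlog cleared. Some cases will surely slip past three months. But to explain a hazard ratio of 1.4 with steady divergence, that backlog would have to keep supplying excess cases at a similar pace for a decade. That seems unlikely, and a one- or two-year lag should change the estimate little.

What could keep operating for ten years? Patients with a chronic disease see clinicians more often, which gives dry eye or early cataract more chances to be recorded. Using health-examination controls helps, because they also engage with care, but it does not guarantee equal contact afterwards. This could plausibly contribute part of a modest association. Comparing visit rates, a negative-control outcome and eye conditions serious enough to present regardless would show how much.

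I also think about shared atopy and corticosteroid exposure. Allergic conjunctivitis travels with allergic disease, and steroids can contribute to cataract and glaucoma. Their importance depends on what was matched and which diagnoses make up the excess. They would affect the explanation for the association, while leaving the extra diagnoses real.

I would tell her to accept a sustained association, with about a 40% higher hazard of newly recorded eye disorders in adults with eosinophilic esophagitis than in these controls. The three-month window is an unlikely explanation, and a longer-lag sensitivity analysis is enough to answer her colleague. She should report absolute risks and the main diagnoses alongside it, without claiming that the esophagitis itself causes eye disease.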